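A kinesin motor towing three kilobases of DNA feels almost no drag, yet can appear to stay on its microtubule longer than a bare motor. The cargo probably slows its escape after detachment, allowing unseen rebinding. An attachment can thus pass the obvious test of harmlessness and still alter an interaction.

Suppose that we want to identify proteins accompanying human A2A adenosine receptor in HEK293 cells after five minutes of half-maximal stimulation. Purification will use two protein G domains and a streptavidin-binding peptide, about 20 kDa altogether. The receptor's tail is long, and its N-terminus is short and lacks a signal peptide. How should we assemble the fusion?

We too are loading a molecule whose encounters we hope to observe, and any large load may change those encounters. The cassette is our cargo, and antagonist binding is as incomplete a test as calculating drag. Here, however, the known error is a loss: a C-terminal cassette leaves antagonist affinity intact but lowers agonist potency about 20-fold, probably by impeding Gs. Our intended half-maximal dose would barely stimulate, and recruited partners could be missed.

Fortunately this cargo can be moved. Pass over the inviting tail and use the short N-terminus, where the fusion signals like wild type. After the start codon, place both protein G domains, a TEV site, the streptavidin-binding peptide and the complete receptor. Before purifying, compare full cAMP curves from about three clones with untagged cells of similar expression, looking for the same EC50 and maximum.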